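A far-red histone, H1-Maroon1, keeps nuclei visible in one cell cycle reporter system. Its stable expression can also slow the proliferation of human U2OS cells, possibly by upsetting chromatin, so growth must be compared with unlabelled cells.

Expressed probes for the lipid PI3P cause different damage. They sequester their target and disperse the cell's recycling compartment, which must therefore be viewed in probe-free cells. Both tools shift what they were installed to follow, and both need an outside reference.

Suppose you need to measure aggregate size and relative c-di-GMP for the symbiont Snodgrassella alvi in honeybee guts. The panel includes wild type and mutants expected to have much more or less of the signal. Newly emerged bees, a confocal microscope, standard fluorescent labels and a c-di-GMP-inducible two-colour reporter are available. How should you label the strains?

Reading the signal means putting responsive machinery into cells whose behaviour you also want to preserve, and such machinery can interfere. Aggregation is at stake here, as proliferation and compartment position are above. In squid, a sensor that behaves in culture can fragment aggregates of the strain inducing it most, probably through reporter load. Suspect this in bees, where it could make your strongest aggregator look weak. The histone can simply be omitted, but you need this sensor, so separate the jobs.

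1. Prepare a constitutive GFP version and a sensor version of each strain.
2. Colonise separate bees with matched doses and timing.
3. Take all sizes and counts from the GFP bees, including zeros.
4. Compare area, number and compactness between versions, starting with the highest-signal mutant.
5. Report background-corrected sensor ratios where morphology agrees. Elsewhere, record the level in the host as not reliably measurable.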